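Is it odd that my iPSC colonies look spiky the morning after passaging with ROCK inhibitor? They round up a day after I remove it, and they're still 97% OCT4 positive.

No, that's just what iPSCs do in ROCK inhibitor. Y-27632 relaxes the actin and myosin tension that normally keeps colonies compact, so the cells spread out and extend pointed processes, especially at the edges. Once you wash it out, tension returns and the borders smooth over. That recovery, together with 97% OCT4, is what a healthy culture looks like.

Carry on with the usual 10 µM for about 24 hours after passaging, and judge morphology a day or two after removal. Expect more spikiness after single-cell or sparse seeding, since more cells have a free edge. It's best not to scrape off suspicious colonies on that first morning, because you'd mostly be discarding good ones. If you passage as clumps with EDTA, you can often skip the inhibitor altogether, though it's still worth using for thawing and single-cell work.

I'd only look further if flat or loose patches persisted for several days after washout and increased with each passage.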